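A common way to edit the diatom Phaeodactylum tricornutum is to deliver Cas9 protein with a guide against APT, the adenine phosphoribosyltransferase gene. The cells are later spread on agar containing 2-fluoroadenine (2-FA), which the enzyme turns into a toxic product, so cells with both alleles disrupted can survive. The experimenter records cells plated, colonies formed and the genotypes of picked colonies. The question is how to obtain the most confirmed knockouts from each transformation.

Most people would first try agar with 2-FA alone. Adding adenine looks pointless, since knockouts lack its salvage enzyme and make their own purines. It also harms wild-type cells and might conceivably protect them from the drug. Yet the plates should contain 5 µg/ml adenine.

Consider how a colony arises. Of N cells plated, a fraction e has lost both alleles, and each of these forms a colony with probability r. The others escape selection with probability b:

Expected colonies = N × e × r + N × (1 − e) × b.

Only the first term is useful. Multiplying colonies by the fraction confirmed as edited, then dividing by N, gives the yield, which estimates e × r. The pathway argument assumes that r is already near its maximum, and a wild-type toxicity test never measures r. In practice, adenine raises r substantially while b stays low. The mechanism is unknown.

1. After delivery, leave the cells unselected for about two days so that existing APT protein can decline.
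2. Make half-salinity L1 agar with 10 µM 2-FA (1.53 mg/L) and 5 mg/L adenine free base (37 µM).
3. On the first run, divide the transformation equally between this agar and 2-FA agar lacking adenine. Both halves share e, so their yield ratio estimates the change in r. This is worth measuring because direct evidence is limited.
4. Spread guide-free cells on both media, which should stay clear, and check viability on plain agar.
5. Plate all the transformed cells, at several densities, and wait at least two weeks.
6. Restreak, genotype both alleles and calculate yield. Verify any intended insertion separately.

The dose and recovery period are working values that have not been optimised. Keep adenine out of routine wild-type cultures, and do not assume a benefit with other species or markers.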